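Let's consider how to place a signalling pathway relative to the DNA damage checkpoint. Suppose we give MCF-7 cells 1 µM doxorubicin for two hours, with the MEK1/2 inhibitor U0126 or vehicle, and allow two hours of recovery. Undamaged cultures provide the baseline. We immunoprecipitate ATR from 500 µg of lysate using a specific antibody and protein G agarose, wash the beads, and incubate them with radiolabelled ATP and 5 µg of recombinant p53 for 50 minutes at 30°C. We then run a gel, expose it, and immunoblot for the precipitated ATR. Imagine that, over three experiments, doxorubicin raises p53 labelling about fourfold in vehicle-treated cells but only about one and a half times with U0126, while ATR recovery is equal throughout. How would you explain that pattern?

Let's follow an MCF-7 cell. Doxorubicin enters, traps topoisomerase II and disrupts replication, generating the single-stranded DNA that activates ATR. After washing, damage and some drug remain, so two hours later the cell is still signalling. Could U0126 simply have taken it out of S phase? That would require a large loss of replicating cells, whereas a few hours of MEK inhibition leaves those already replicating largely on course.

Now we follow ATR through lysis and onto the beads. It loses some partners, and free U0126 washes away, so any difference we measure must have been carried from the cell, through modifications or bound proteins. The fourfold response shows that a damage-dependent difference survives the handling.

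Could another kinase travel with it? ATM, DNA-PK and others can label p53, and equal ATR recovery doesn't exclude them. But a contaminant would have to survive washing, supply much of the signal, and be both damage-induced and U0126-sensitive. That is unlikely with a specific antibody, and constant background would mainly compress the fold changes. A control IgG precipitation, or an ATR inhibitor in the reaction, would check this.

We therefore read the pattern as MEK1/2 signalling, presumably through ERK1/2, being needed for full ATR activation after doxorubicin. The increase above baseline falls from three units to half a unit, roughly an 80% reduction, reflecting less activity per recovered ATR. This places the pathway functionally upstream of ATR, without showing that ERK phosphorylates it directly. The remaining response could reflect incomplete inhibition or MEK-independent activation.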